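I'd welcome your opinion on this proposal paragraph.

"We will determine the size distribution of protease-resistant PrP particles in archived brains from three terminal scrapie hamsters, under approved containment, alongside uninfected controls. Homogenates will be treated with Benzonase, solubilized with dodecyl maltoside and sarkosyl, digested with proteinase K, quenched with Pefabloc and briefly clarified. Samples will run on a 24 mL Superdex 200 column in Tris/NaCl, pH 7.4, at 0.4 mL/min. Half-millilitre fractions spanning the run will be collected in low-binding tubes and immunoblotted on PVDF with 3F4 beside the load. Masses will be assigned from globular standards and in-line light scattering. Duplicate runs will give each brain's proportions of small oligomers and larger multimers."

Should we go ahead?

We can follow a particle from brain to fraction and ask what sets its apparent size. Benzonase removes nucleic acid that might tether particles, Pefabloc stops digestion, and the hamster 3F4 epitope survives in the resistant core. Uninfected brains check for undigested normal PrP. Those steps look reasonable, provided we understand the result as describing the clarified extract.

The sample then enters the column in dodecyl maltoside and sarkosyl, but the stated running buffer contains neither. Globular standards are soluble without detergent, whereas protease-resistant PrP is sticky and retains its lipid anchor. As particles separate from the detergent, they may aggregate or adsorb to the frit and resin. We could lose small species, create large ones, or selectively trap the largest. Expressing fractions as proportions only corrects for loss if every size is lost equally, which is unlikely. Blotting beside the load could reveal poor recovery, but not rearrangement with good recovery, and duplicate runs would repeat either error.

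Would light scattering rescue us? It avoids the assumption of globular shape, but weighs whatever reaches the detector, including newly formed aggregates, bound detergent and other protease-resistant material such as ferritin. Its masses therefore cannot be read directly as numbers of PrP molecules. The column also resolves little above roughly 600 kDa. A two-way split could tolerate that, but only if large particles reliably emerge early. Must a particle that adsorbs stay on the column for good? The injected micelles move through the bed more slowly than a large multimer, so they will pass over anything stuck ahead of them. Having solubilized that material once, they could lift it off and carry it into the late fractions.

We would then read large multimers as small oligomers from the calibration. The micelles could also dominate the scattering and appear to confirm the small mass. Recovery might look respectable and the duplicates identical, while the reported proportions were badly wrong.

We should not go ahead as written. Particle sizes and column behaviour can differ between laboratories, so we need a check on our own material that involves no resin. I would run the load and the main PrP fractions on detergent-containing velocity gradients with monomer and size standards. If late-eluting PrP sediments rapidly, we report it as large multimers. Until then, the fractions carry elution volumes and no size labels.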